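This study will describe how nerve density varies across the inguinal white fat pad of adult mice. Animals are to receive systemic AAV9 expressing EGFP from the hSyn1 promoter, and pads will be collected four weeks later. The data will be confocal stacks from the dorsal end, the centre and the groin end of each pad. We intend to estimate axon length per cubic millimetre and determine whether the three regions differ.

The vector will be qualified before the main cohort is injected. In this tissue, systemic AAV9-hSyn1 can label only a few axons and miss those positive for tyrosine hydroxylase (TH) or CGRP. Green length would then be a sparse, biased measure of innervation, which anti-GFP staining would not repair. Results differ between laboratories, so the choice will rest on our own preparation.

1. Pilot mice will receive the batch, dose and route intended for the study. A saline-injected mouse will be processed alongside them, with all tissue collected at four weeks.

2. Samples from all three regions will be co-stained for EGFP, TH and CGRP. The saline tissue, imaged at identical settings, will define autofluorescence.

3. Axons will be traced first in the TH and CGRP channels, because starting from green fibres would overlook the very axons in question. For each class, coverage will be the marker-positive length that also carries reporter, divided by all marker-positive length. The coverage needed for the regional comparison will be agreed before scoring.

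4. If hSyn1 covers both classes, it will be retained.

5. If it misses either, AAV9-EF1α-EGFP will be tested at the same dose, by the same route, and scored identically. EF1α reaches both classes throughout this depot, though not necessarily every axon. It also gives more non-neuronal signal, but coverage will take priority over background. We will switch if it labels the classes that hSyn1 misses.

6. Only if both vectors fail will we examine injection quality, titre and capsid, and the main cohort will wait until that is resolved.

7. Once a vector passes, it will be given to every study animal. Labelled axon length will be traced in coded stacks, excluding non-neuronal profiles, and divided by imaged volume. The three regions will then be compared within animals, with the mouse as the unit of replication.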